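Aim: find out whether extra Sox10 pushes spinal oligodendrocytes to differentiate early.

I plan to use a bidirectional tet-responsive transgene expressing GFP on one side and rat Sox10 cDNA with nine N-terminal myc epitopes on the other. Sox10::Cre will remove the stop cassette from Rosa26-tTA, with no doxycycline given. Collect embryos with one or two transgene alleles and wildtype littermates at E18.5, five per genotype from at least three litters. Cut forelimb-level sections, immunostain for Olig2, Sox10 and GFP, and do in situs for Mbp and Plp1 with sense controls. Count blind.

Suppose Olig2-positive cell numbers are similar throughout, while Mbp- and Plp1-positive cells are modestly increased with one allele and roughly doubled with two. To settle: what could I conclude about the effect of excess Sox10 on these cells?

Nine myc epitopes add roughly 100 residues to the N-terminus, so the transgenic protein might activate its targets less well than native Sox10. For that to mislead me here, though, the tag would have to create the increase in differentiation. A weakened protein would give a smaller effect, an inert one would give none, and one that blocked endogenous Sox10 should reduce Mbp and Plp1, since Sox10 activates both. Instead, cells expressing both genes become more numerous, and more so with two alleles than one. That is what a working Sox10 should do. The tag would have complicated a negative result, but it does not change this one.

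Similar Olig2 counts mean that the extra Mbp- and Plp1-positive cells are not explained by a larger oligodendroglial population. A greater fraction of the lineage has switched on myelin genes. At E18.5, spinal oligodendrocyte differentiation is still in its early stages, so a higher fraction than in littermates means that cells are reaching this step ahead of schedule. Blind counts from five embryos per genotype across several litters are a reasonable basis for detecting a doubling.

I could conclude that excess Sox10 is sufficient to promote premature differentiation of spinal oligodendrocytes, as judged by myelin gene expression, without appreciably changing lineage size. The effect depends on dose, being modest with one allele and about twofold with two.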